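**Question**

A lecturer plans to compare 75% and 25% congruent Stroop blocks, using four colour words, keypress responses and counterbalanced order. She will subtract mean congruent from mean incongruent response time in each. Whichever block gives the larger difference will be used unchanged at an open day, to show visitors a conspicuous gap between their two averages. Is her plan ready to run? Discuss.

**Model answer**

The conditions differ in an incidental quantity that feeds the score, which can invite a false explanation. Similarly, the least stunted Arabidopsis families can carry the most fungus, probably because development time influences both traits.

Here a word can retrieve the response from its last appearance, even several trials back. Matching responses favour congruent trials in the 75% block, and can create the entire block difference while escaping previous-trial covariates. Laboratories report mixed results, so anyone claiming control or learning should check by coding those matches.

That error requires a claim about mechanism, however, and the lecturer makes none. Milliseconds contributed by retrieval will appear on the visitors' screens like any others, because she will reuse the same block. She should run the plan and choose the larger unadjusted difference.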